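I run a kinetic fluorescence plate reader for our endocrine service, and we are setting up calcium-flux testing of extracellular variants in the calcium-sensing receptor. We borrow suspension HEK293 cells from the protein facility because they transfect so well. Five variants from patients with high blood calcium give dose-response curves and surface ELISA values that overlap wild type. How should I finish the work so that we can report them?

Usually one adds replicates and reports them as normal, but production cells can conceal defects in both signalling and surface delivery, possibly by folding marginal receptors better. Repeat both measurements, under matched conditions, in a parathyroid or renal tubular model and an unrelated non-production line. Set cutoffs from benign and pathogenic controls in each, and include a mild folding mutant, if available, which must fail. Report a variant as normal only when both hosts pass it. Evidence for such concealment is sparse, and this comparison checks it for your variants.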